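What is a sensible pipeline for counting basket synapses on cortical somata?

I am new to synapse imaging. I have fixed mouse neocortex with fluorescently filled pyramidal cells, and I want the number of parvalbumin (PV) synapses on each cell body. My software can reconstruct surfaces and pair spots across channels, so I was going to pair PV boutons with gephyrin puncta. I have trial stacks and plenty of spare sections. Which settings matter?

Best answer: Your definition of a synapse matters more than any setting. Expect about 20–35% of true somatic inhibitory synapses to lack detectable gephyrin. With a gephyrin intrabody and a confocal microscope, around 60% of touching PV boutons can lack it, though some of these serve neighbouring cells. Pairing with gephyrin therefore undercounts and favours big boutons, while accepting everything that touches includes bystanders. Do this instead.

1. Image the fill, PV, VGAT and GABA-A receptor α1. Add gephyrin as a fifth channel or in a companion series.
2. Reconstruct the soma and, with gephyrin switched off, collect all touching boutons containing both PV and VGAT. Repeat at several minimum sizes, since strict cutoffs preferentially discard the gephyrin-negative ones.
3. Call a contact a synapse when α1 sits between it and that soma. The confocal rule still needs validating, so choose a distance at which real pairings clearly exceed those obtained after shifting one channel. For 70 nm array tomography sections, require GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent α1 on at least one.
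4. Switch gephyrin on, go through all planes of each contact, and enter detected or undetected. Undetected does not mean silent.
5. Give appositions, confirmed synapses and the gephyrin-positive fraction for each cell and animal. That fraction varies too much for a fixed correction.

As a rough guide, expect 100 appositions per soma in layer 2/3 and 125 in layer 5. Never adjust thresholds to make everything colocalise. Bright gephyrin on nearby dendrites at the same depth argues against failed staining.

The supporting samples are small and results differ between labs, so test this in your tissue. Take some negative contacts to array tomography or serial electron microscopy before claiming absolute numbers.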